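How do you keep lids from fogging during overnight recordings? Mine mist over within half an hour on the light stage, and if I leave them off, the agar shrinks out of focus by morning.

Keep the lid on and make it slightly warmer than the agar. The light stage heats the plate from below, so water evaporates and condenses on the cooler lid. A transparent heater or heated glass plate on top, set about 1°C above the agar temperature, is the most dependable cure. Check a dummy plate with a probe, since extra warmth can change behaviour and developmental timing.

For tonight, an anti-fog coating is often enough. Wipe the inside of the lid with a little Tween 20, diluted to about 10 to 20% in water, spread it to an invisible film with lens tissue and let it dry. Water then forms a clear sheet instead of droplets. Use very little so that detergent can't drip onto the agar, and treat all lids alike. Commercial anti-fog also works, but avoid water-repellent products, which encourage beading.

It also helps to reduce the temperature difference and the spare moisture.

- Cut the heat from below. Dim the light and lengthen the exposure, or trigger the LEDs only for each frame. Raising the plate on a glass sheet with a centimetre or two of air beneath helps too.
- Let plates and lids reach the rig's temperature for an hour, with the light already on, and swap to a dry, coated lid just before recording.
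- Shield the lid from air conditioning, which chills it. If you use a fan, aim it at the light source and mount it separately to avoid vibration.
- Dry visibly wet plates open in a hood for 15 to 30 minutes before loading.

Wrap the edge with Parafilm to limit shrinkage, and focus after everything has warmed up. If fog persists, remove the air gap by using agarose chambers sealed against a coverslip.

Try your fix overnight on a plate without animals, and run that movie through your analysis. Faint droplets and focus drift can register as movement even when the picture looks fine.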